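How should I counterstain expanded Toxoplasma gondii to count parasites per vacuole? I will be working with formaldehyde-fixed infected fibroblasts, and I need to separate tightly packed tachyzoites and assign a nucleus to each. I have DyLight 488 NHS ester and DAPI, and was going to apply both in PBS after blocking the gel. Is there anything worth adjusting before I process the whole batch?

Test what you dissolve the dye in. In expanded, formaldehyde-fixed Plasmodium falciparum schizonts, DyLight 488 NHS ester in PBS emphasizes rhoptries and other protein-rich structures. Diluted in 3% BSA/PBS, it instead draws the membranes of the host red cell, the parasite and the nuclei, possibly because albumin picks up dye and settles along them. The customary protein-free solution could therefore cost you the edges you want to count by. Whether Toxoplasma behaves alike is something your own gel will have to tell you.

Take two pieces from one expanded, blocked gel. Stain both with 10 µg/mL dye plus DAPI for 2.5 hours at room temperature in the dark, one in PBS and one in 3% BSA/PBS. The albumin must accompany the dye, as a BSA block alone leaves the dense pattern in Plasmodium. Image with the same settings, and examine the borders between neighbouring tachyzoites and around their nuclei. If those are sharper with BSA, stain the whole batch that way, and otherwise keep PBS.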